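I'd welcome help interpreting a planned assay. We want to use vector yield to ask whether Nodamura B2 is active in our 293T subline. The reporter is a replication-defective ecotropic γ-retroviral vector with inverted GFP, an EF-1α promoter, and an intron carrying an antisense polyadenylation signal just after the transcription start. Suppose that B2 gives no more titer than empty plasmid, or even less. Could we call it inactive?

You would be testing a protective agent in a system that is already protected. With no injury to reverse, even a fully active agent shows no benefit, and its incidental effects decide the reading.

B2 raises titer by suppressing the response to double-stranded RNA. Your intron ends the antisense transcript before much of that RNA can arise. Working B2 is expected to lower this vector's titer, so you could declare a good protein dead. Nor would a drop reveal how it acts, since the idea that it binds the genome and hinders packaging is still conjecture.

So no, that result wouldn't show inactivity. Run the assay with a matched inverted vector lacking the intron, where active B2 should give a partial rescue. Use half as much B2 plasmid as transfer plasmid, balance with empty plasmid, and make at least three pairs. When you simply want stocks of the intron vector, omit B2. If those stocks are still weak, suspect missplicing from sites flanking the packaging signal.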